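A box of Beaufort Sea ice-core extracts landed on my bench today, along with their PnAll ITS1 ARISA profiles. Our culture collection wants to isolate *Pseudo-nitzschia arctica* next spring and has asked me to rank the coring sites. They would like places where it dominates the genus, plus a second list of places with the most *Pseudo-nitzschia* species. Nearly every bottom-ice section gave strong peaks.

I should rank these sites using only peaks confirmed as *Pseudo-nitzschia*. PnAll also amplifies *Fragilariopsis oceanica*, which is common in ice, so a strong trace might contain no target at all. If it supplied four fifths of a trace, *P. arctica* would score just 20% even as the only *Pseudo-nitzschia* present.

After calibrating against sequenced products at 1 bp resolution, I will keep 142, 147, 150, 151, 168, 178 and 180 bp. My dominance score is the height at 178, which is *P. arctica*, divided by the sum of those retained heights. Richness is the number retained, counting the *P. seriata* pair at 150 and 151 once. Cores with none get zero richness and no score.

The 190 bp *F. oceanica* peak and any unknown sizes get separate columns as fractions of total signal. Unknowns could be other genera, so they enter only an upper richness estimate and a trial denominator. I will sequence those that reorder the sites, along with the common peaks. These scores reflect ITS1 copies, so I cannot promise cell yields.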